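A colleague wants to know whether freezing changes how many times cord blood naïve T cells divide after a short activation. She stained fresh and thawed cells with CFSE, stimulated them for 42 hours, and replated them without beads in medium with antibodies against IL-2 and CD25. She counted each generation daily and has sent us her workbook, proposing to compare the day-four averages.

Her comparison rests on the day when cytokine starvation leaves the fewest cells to measure. I would rerun both preparations with anti-IL-2 (MQ1-17H12, 5 µg/mL), basiliximab (1 µg/mL), and added IL-2 (31.6 U/mL). With CD25 blocked, even this excess over neutralizing capacity should preserve cells without adding divisions. She should divide each generation's count by 2^i, where i is its division number, and compare the peak weighted means of i. Cord blood needs its own pilot against antibodies alone: survival should rise and division should agree. If division rises, she should reduce the IL-2.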